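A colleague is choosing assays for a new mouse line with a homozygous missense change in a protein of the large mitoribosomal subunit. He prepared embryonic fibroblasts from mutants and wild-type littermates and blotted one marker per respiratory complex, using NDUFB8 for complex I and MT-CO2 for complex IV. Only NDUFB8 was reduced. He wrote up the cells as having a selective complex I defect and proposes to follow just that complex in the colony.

Calling this defect selective could leave a complex IV deficiency unmeasured for the whole project. When the mitoribosome is impaired, MT-CO2 can hold steady even though other complex IV subunits and enzyme activity have dropped. For now, complex IV is undetermined.

He should first assay respiratory chain activities, including cytochrome c oxidase, and blot nuclear-encoded COX4 in cultures from several embryos per genotype. COX4 runs at about 17 kDa, close to NDUFB8, so it needs its own membrane, with total protein as the loading reference.

Activity below the wild-type reference range means complex IV is deficient. Reproducibly low COX4 means its abundance is reduced, whatever MT-CO2 shows. He can call it unaffected only if activity and several subunits are normal.

This caution rests on limited evidence from human fibroblasts, so these measurements will also show whether it applies to his mice. He should keep complex IV in the heart and skeletal muscle assays either way, since those tissues may be more affected than cultured cells.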